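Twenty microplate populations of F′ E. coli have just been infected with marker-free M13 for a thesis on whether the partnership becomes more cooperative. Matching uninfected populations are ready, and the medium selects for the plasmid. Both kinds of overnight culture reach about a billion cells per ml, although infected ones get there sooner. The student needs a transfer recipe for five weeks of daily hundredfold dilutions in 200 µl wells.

Suppose a fraction q of daughters inherits the phage. With equal growth and no reinfection, the infected share after g generations is q^g. Five weeks allows about 230 generations, so even slight leakage accumulates. This model is simplified, but plain dilution can indeed lose M13 from most populations despite an initial growth benefit. Fresh hosts counter the loss, probably by starting productive new infections.

Transferring 2 µl carries E = 2 million cells. Adding A uninfected ancestors makes their share f = A/(A + E), so A = fE/(1 − f). Choose f = 0.01, a working value with no claim to optimality, to limit gene flow. Then A is about 20,000 cells, or 2 µl of a 1:100 dilution.

Each well, including controls, thus receives 196 µl of medium, 2 µl of its predecessor and 2 µl of diluted ancestor, grown overnight from frozen stock for every transfer.

Because fast growth can outlast infection, verify production every fifth passage and at the end. Spot 2 µl of each well's filtrate on ancestor in 0.7% agar, and examine negative cultures by phage PCR.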